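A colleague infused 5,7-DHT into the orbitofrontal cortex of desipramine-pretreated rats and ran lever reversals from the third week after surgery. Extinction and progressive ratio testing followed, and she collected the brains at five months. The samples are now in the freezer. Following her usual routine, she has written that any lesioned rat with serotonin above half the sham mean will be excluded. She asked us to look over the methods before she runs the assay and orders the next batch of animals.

The exclusion rule should go, because it could discard nearly every lesioned rat even if all the infusions worked. Orbitofrontal serotonin can fall to about a fifth of sham at three weeks and recover fully by around three months. The raphe cell bodies largely survive local infusion, and regrowth is the likely explanation. Medial prefrontal depletion lasts in part, so experience with that region would mislead her.

She should expect the frozen samples to read near sham, report them as describing recovery, and keep the animals. Normal values would be compatible with a real reversal impairment months earlier.

We recommend these changes for the next batch.

1. Most importantly, add a verification cohort with identical infusions and its own shams, collected at three weeks as reversals begin. This validates the procedure, although it cannot establish the lesion in any individual behavioral rat.
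2. List every task by postoperative week and keep reversal early. A null result on the late progressive ratio test could reflect recovery. Any claim of continued depletion needs an additional collection at that stage.
3. Base the neurochemical sample size on the early cohort. Use about 16 × (SD/difference)² + 1 per group for 80% power at two-sided alpha 0.05. Assuming an SD of 30 percentage points, an 80-point loss requires four, whereas chasing a 10-point late residue requires 145. She should substitute her own SD and allow for attrition.
4. Assay noradrenaline, dopamine and neighboring cortex, comparing raw concentrations with shams. Medial prefrontal serotonin may increase after orbitofrontal lesions, which makes it a poor internal reference.

The recovery estimates are approximate and come from sparse data in male rats of one strain. They neither rule out a small persistent loss nor show when recovery happens between the two times. A pilot at her own dose would check the timing.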